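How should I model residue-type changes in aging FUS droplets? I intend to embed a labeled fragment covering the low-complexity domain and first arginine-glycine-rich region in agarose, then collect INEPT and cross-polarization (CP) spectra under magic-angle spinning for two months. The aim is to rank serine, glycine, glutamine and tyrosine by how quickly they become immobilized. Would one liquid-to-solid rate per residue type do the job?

Fit the CP and INEPT integrals independently for every residue type. A single conversion rate requires one to drop as the other grows. With this fragment, INEPT instead becomes stronger and narrower over weeks, although solid has built up, so your ranking could make immobilizing residues look persistently liquid. Even early on, CP can double while INEPT loses only about a tenth.

Start straight after packing, because CP can reach half its two-day level in about four hours, and let its intercept float. Sample repeatedly for two days, then at five weeks and at your endpoint.

Findings vary between laboratories, so see whether your own five-week INEPT exceeds the fresh and two-day values by more than session error. Keep the settings fixed, use an intensity reference, and weigh the rotor for water loss. If it has risen, run the final rotor contents on a peptide-resolving gel next to a frozen starting aliquot. New fragments call for a repeat with protease inhibitors and sterile handling.

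Base your ranking on CP growth, allowing about 10% between sessions, and show INEPT alongside it.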